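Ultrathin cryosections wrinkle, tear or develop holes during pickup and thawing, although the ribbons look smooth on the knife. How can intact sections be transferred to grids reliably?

If the ribbons are smooth on the knife, I would change the pickup solution first. Use a fresh 1:1 mixture of 2% methylcellulose and 2.3 M sucrose, kept on ice. Sections thawing on sucrose alone can overstretch under its surface tension, which opens holes and tears membranes. The mixture spreads them more gently. If they come out intact but wrinkled, increase the proportion of sucrose a little.

The next suspect is timing, particularly if you already use that mixture, because it freezes faster than sucrose. Use a clean 2 to 3 mm loop with a modest droplet, and park short ribbons of three or four sections away from the knife edge. Approach in one smooth movement and let them meet the drop while it is still liquid, without pressing. A drop that has frozen before contact will crumple them. Withdraw, let it thaw completely, then touch it gently, sections down, onto a Formvar and carbon coated grid. Leave the droplet in place without blotting. Grids can be stored this way at 4°C, and the section side must stay wet throughout labelling.

If holes persist, the specimen is probably too weakly fixed or supported to survive thawing. Add 0.1 to 0.2% glutaraldehyde to 2 to 4% formaldehyde if the antigen tolerates it, embed in 10 to 12% gelatin, and infiltrate blocks under 1 mm in 2.3 M sucrose overnight at 4°C with rotation. Persistent wrinkles parallel to the knife edge suggest compression, so try cutting at about −120°C and adjusting the speed and ioniser.

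To distinguish these quickly, collect from one block with both pickup solutions, and examine the grids after contrasting, without labelling. Damage that varies between pickups points to handling, whereas holes in the same structures every time point to preparation. Check an unused grid too, since torn film can mimic torn sections. For very fragile material, cutting at 80 to 100 nm sacrifices a little resolution for considerably more strength.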